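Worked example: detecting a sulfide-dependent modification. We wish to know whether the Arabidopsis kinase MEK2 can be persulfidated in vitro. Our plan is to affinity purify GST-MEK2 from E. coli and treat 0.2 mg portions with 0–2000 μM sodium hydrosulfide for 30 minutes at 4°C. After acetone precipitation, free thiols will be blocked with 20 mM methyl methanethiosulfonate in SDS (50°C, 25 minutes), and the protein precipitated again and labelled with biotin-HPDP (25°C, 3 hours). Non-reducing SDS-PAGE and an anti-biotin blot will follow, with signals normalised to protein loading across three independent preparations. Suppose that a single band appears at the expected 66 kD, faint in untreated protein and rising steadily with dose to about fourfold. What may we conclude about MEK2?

I'll follow the sulfur. Hydrosulfide, or polysulfide formed from it, can modify accessible cysteines anywhere in the protein. Precipitation removes excess reagent, blocking caps free thiols, and biotin-HPDP labels what remains reactive. Methyl methanethiosulfonate also reacts with persulfides, so I may lose some, or label thiols regenerated afterwards. That limits chemical certainty, although the dose response does support a sulfide-dependent change.

Where does the biotin end up, though? My 66 kD band contains roughly 40 kD of MEK2 and 26 kD of GST, and the usual GST tag has four cysteines of its own. The tag accompanies the kinase through every step, and the blot adds their signals together. With up to 2 mM hydrosulfide, modification of GST is quite plausible and could supply the entire fourfold rise from a faint baseline. Neither the band's size nor normalising to loading separates the two.

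I can conclude only that the fusion protein undergoes a sulfide-dependent modification consistent with persulfidation. Whether MEK2 itself does needs another test. I would run equimolar GST alone through the same doses and repeat with tag-free MEK2, including a DTT control before blocking. Mass spectrometry showing added sulfur on a MEK2 cysteine would settle both site and chemistry.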